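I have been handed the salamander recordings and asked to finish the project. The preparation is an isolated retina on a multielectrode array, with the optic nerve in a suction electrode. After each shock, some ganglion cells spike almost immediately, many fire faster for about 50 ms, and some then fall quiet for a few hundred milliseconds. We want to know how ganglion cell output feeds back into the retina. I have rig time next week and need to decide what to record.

My first thought is gap junctions, particularly for cells that speed up without an antidromic spike. But stimulating the nerve might change their excitability anyway. A negative control with the electrode in the bath would only tell me that the nerve is required. Each phase needs its own test.

I will select cells firing above 1 Hz, so that I can see suppression, and give 100–200 shocks in darkness, 1–1.5 seconds apart. My bin edges will be 0, 10, 20, 40, 80, 160, 320 and 640 ms. I will compare each bin with the 320 ms before the shock, bootstrapping trials with Bonferroni correction, and check raw traces for antidromic spikes near 5 ms.

The step that matters most is following the same cells into 100 µM meclofenamic acid. I expect this gap-junction blocker to remove suppression, which will show that it acted. If excitation remains, coupling alone is unlikely to explain it. Separately, I will block inhibition with 100 µM picrotoxin and 1 µM strychnine. Losing suppression under both treatments would point to coupled inhibitory amacrine cells.

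Next I will raise potassium to 13 mM, replacing sodium, and see whether more cells are excited while the antidromic fraction holds steady. That would only hint at excitability, since potassium also alters the network and which cells qualify.

If we add flicker, I will fit a sigmoid to spike probability against the filtered stimulus at each delay, with both bounds free. A higher floor indicates nonspecific firing, and a lower ceiling indicates reduced gain.

Until the drug runs are done, the mechanism stays open. Even afterward, I can only call an intrinsic change plausible. The evidence is thin, blockade may be partial, and I will not have excluded excitatory synapses or efferent fibers. None of this questions coupling's role in natural correlated firing.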